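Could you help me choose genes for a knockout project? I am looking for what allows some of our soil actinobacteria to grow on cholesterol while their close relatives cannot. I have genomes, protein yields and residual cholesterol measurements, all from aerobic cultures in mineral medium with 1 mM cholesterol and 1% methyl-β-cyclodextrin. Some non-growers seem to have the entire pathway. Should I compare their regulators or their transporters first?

Confirm the non-growers before comparing either. Your labels describe growth with cyclodextrin, and a capable strain may need tyloxapol instead or do better without a carrier. If it lands in the wrong group, you could spend months seeking a defect in a working pathway.

1. Check on a known substrate that each strain tolerates your cyclodextrin level and a tyloxapol level within 0.05–0.5%.
2. Reculture every non-grower on cholesterol with each carrier separately and with neither.
3. Give each condition a cholesterol-free culture and an uninoculated cholesterol flask. Subtract the former's protein to get net growth, and compare whole-culture extracts with the latter to get removal.
4. Relabel a strain as a grower if both occur reproducibly under any one condition.
5. Repeat the remaining negatives all three ways with another usable substrate. Keep strains that then remove or transform cholesterol in separate categories.

Then compare genomes using the revised groups. Why strains favor different carriers is unestablished, so their sequences cannot replace this check. If you later add another steroid, establish its delivery afresh.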